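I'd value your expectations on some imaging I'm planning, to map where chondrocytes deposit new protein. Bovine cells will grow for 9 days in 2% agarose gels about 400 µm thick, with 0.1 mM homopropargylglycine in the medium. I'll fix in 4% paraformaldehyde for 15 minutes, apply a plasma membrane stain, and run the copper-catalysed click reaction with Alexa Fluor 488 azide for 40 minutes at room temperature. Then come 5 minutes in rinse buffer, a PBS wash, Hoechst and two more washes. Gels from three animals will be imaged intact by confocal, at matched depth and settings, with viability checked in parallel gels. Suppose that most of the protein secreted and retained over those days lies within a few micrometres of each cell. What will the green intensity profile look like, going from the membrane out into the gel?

My first question is whether green would really mean new protein. The azide could stick to cells or matrix, but Alexa Fluor 488 is hydrophilic and negatively charged, so it has little affinity for agarose or anionic proteoglycan. Copper-dependent side reactions occur, but they would have to rival nine days of incorporation to reshape the profile. I think that unlikely, provided methionine is low enough for good labelling. A gel without the analogue, clicked identically, would measure that floor.

I also wonder about reagent access and washout. A small dye diffuses 200 µm through dilute agarose in roughly a few minutes, so 40 minutes is ample for entry, and the successive washes should remove most free dye. Any remainder would mainly raise the baseline.

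Finally, fixation can let dye reach labelled intracellular protein. That would blur only roughly the first half micrometre outside the membrane in an equatorial section, too little to imitate a shell several micrometres thick.

So I expect green intensity to peak at or just outside the membrane, fall steeply over the next few micrometres, and level off near background by roughly 5–10 µm. Each cell should have a bright halo, varying somewhat in thickness, with dim gel between well-separated cells.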